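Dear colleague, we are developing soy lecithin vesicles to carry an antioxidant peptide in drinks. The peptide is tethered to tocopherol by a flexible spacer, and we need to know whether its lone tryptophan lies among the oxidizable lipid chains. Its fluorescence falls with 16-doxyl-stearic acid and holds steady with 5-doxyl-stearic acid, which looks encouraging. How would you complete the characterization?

Your tryptophan could still be in water. The 16-doxyl label probably loops back to the surface, so quenching by it alone gives no depth.

Titrate acrylamide with and without vesicles, exciting at 290 nm, and compare slopes of unquenched over quenched intensity against concentration. Compare emission spectra too. Confirm attachment separately using di-8-ANEPPS-labeled vesicles, because loose peptide also appears exposed.

If bound peptide keeps most of its slope and emits near 350 nm, place the residue at the surface. Claim burial only if the slope collapses and emission shifts blue.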